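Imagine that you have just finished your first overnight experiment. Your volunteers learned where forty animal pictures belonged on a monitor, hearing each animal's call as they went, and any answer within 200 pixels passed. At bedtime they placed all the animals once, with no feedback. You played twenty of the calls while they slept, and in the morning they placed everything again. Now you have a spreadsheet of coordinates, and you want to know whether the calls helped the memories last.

Ask yourselves what the owl's hoot could bring back. It says nothing about position. If your volunteer believes the owl lives 150 pixels left of its real home, and training accepted that, the hoot presumably revives her version.

Now let her owl slide 80 pixels upward overnight. It ends up 170 pixels from home. Subtract her bedtime error, and you record 20 pixels of forgetting for a memory that moved 80. Putting bedtime error into a regression won't rescue you, because you threw away direction when you took the distances.

So measure from her bedtime answer to her morning answer. Square the horizontal difference, square the vertical difference, add them, and take the square root. Call that drift, and commit to it beforehand as your main measure of stabilization. Do the same calculation from the true location to the morning answer, and you have error, your secondary measure.

Here is the order of work. First, discard likely bedtime guesses, say errors over two standard deviations above that person's mean, and match the surviving cued and uncued animals on bedtime error.

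Second, before you look at conditions, check that average drift is smaller than average error for most people. If it isn't, those offsets may just be noisy responding, and you should stay with error.

Third, take uncued minus cued mean drift for each person, and test against zero. Positive means the calls held memories in place.

Fourth, examine wild guesses. Model morning answers as a two-dimensional Gaussian around the reference point, mixed with a flat density of one over the screen area. Pool people if trials are scarce. Call an answer remembered when the Gaussian is its likelier source, and compare conditions on that rate, once for each reference point.

Report both scores, because a steady owl can still be misplaced. We have good evidence that offsets persist, but much less that drift buys sensitivity, so compare the two effects directly. Expect the scores to differ less after strict training, and favor error if you care about correctness or showed the answers again after baseline.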